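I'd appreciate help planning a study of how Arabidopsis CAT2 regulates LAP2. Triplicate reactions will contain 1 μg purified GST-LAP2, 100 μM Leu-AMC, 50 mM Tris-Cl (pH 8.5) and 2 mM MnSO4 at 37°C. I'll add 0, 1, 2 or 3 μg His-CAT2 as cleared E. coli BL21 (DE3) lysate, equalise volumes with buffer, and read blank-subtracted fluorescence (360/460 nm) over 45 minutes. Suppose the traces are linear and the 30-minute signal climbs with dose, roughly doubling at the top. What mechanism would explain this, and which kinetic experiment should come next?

Let's write down what goes into each tube. We have roughly 12 pmol of GST-LAP2 subunits and up to about 50 pmol of CAT2, so activation by binding is numerically possible. But CAT2 arrives in cleared lysate. If it makes up roughly 2 to 10% of the soluble protein, the top dose brings about 30 to 150 μg of bacterial protein. That includes PepN, which readily cleaves Leu-AMC, and PepA and PepB, which favour manganese and alkaline pH. Because we equalise with buffer, these enzymes rise in step with CAT2.

Could they double the signal? Assuming 200 μL, we have 20 nmol of substrate. Traces that stay linear for 45 minutes suggest no more than about 20% consumption, or roughly 0.1 nmol per minute, so the lysate need only supply about 0.05. That takes just 0.3 to 2 nmol per minute per mg, and a rough expectation for crude E. coli extract is several to tens. Background could easily explain the whole increase, and it would be both linear and dose-dependent.

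Would the blank remove it? Subtracting lysate alone removes autofluorescence, which would mostly be a constant offset anyway, and subtracting substrate alone removes spontaneous hydrolysis. Only a blank containing both substrate and the matching lysate dose removes bacterial cleavage.

So our likeliest mechanism is added E. coli aminopeptidase activity, and this result would not show that CAT2 regulates LAP2. Next we should measure initial rates at every lysate dose with and without GST-LAP2, alongside empty-vector lysate matched for total protein. I expect lysate alone to reproduce most of the rise. Then we purify His-CAT2 by nickel affinity and size exclusion, confirm that it doesn't cleave Leu-AMC, and retest against a BSA control. Only if the combined rate exceeds the sum of the separate rates should we titrate Leu-AMC at several CAT2 concentrations to distinguish changes in Km from changes in kcat.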